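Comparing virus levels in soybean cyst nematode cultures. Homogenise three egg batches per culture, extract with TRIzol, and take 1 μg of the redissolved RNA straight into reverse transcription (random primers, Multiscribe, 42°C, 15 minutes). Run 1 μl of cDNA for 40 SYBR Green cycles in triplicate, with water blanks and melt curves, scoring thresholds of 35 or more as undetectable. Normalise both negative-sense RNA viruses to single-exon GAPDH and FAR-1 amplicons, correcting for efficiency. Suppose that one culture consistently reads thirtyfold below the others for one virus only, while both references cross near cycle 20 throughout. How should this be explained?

A thirtyfold difference corresponds to about five cycles at good efficiency. Any explanation must move one viral assay by that much while leaving the second virus and both references in place.

Genomic DNA deserves consideration because there is no DNase step, and single-exon reference amplicons give the same product from DNA as from cDNA. Neither water blanks nor melt curves would reveal it. However, inflating the references thirtyfold would require DNA to supply about 97% of their signal in that culture. With equal RNA input, they would then cross about five cycles earlier, yet they remain near 20. Both viruses also share the same denominator, so both would appear to fall together. Carryover may introduce a modest bias, but it cannot produce this pattern. Poor extraction and general inhibition of reverse transcription fail for similar reasons.

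A sequence variant under a primer could affect one virus alone, since RNA viruses diverge between separately maintained cultures. A five-cycle delay would generally require a badly placed mismatch near the 3′ end, or several mismatches, whereas most single substitutions cost much less. Nothing given points to such a variant, although a second amplicon elsewhere in the genome would settle the matter if the primer sites have not been sequenced.

The likeliest explanation is that this culture really contains roughly thirtyfold less RNA from that virus relative to nematode RNA, provided its readings cross before cycle 35 with the expected melt peak. Random priming captures genomes, antigenomes and transcripts, so the figure describes total viral RNA. Because the eggs were pooled, it could reflect fewer infected eggs, less virus in each infected egg, or both.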